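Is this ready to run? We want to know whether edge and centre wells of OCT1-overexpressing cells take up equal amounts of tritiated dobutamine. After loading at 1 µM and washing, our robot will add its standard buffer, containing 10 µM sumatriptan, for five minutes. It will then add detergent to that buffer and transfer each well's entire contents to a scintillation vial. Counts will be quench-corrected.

Detergent can lower counting efficiency, but your quench correction deals with that.

The more interesting point is that a second cargo meets cells already holding the first. When cargoes depend on the same carrier, one can delay the other. Here that is likely: sumatriptan can roughly double retained dobutamine within two minutes, perhaps by obstructing OCT1 from inside, and being well below its uptake Km is no protection. Anyone counting the cells alone would be measuring that effect along with the loading.

You, however, count cells and buffer together. Inhibited efflux changes where the label sits within a well, but the total was fixed when washing ended. Each vial therefore reports the same amount whether export was fast or slow. Go ahead with the standard buffer, and compare the mean counts and scatter of edge and centre wells as planned.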